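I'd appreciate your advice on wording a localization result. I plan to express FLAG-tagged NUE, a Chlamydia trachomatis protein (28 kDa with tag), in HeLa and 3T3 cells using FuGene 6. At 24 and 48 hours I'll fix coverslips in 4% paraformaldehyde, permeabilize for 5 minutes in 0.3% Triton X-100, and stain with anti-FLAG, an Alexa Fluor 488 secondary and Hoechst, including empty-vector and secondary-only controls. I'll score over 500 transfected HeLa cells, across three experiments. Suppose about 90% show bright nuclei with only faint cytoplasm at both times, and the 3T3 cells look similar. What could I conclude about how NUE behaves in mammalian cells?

Paraformaldehyde crosslinks proteins approximately where they were in the living cell, and Triton then gives antibodies access to both cytoplasm and nucleus. The anti-FLAG signal therefore maps where the tagged protein is concentrated, with Hoechst marking the nucleus. Your empty-vector and secondary-only controls establish the background, and FLAG is a short tag that does not itself direct proteins to the nucleus.

At 28 kDa, NUE is below the rough 40–60 kDa range at which passive movement through nuclear pores becomes slow, so it is natural to ask whether size alone explains the staining. Diffusion, however, only equalizes concentrations. A small protein with no targeting or binding looks like free GFP, with substantial signal in both compartments and a nucleus that may be somewhat brighter because the cell is thicker there. Bright nuclei against faint cytoplasm in about 90% of cells is a different pattern, and it requires something to carry the protein in or hold it there. Small size could explain entry, but it would not explain that accumulation.

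You could conclude that NUE concentrates in the nucleus of mammalian cells and needs no other chlamydial protein to do so. Agreement between human and mouse lines, at both times, shows that the behaviour is sustained and is not peculiar to HeLa cells. Either active import or retention by a nuclear partner such as chromatin could produce it, and the conclusion holds in both cases.

I would write: “FLAG-tagged NUE accumulated in the nucleus in approximately 90% of transfected HeLa cells at 24 and 48 hours (more than 500 cells, three independent experiments), with a similar distribution in 3T3 cells. NUE thus has an intrinsic ability to localize to the mammalian nucleus in the absence of other bacterial factors.”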